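How much does a clean result cover? I've been reading that corals exposed to the solvent dimethylformamide can stay alive, keep their colour and photosynthesise normally while throwing out their digestive filaments. Nobody knows the mechanism, but the standard scores would record an untroubled animal.

Then there are proteins from endotoxin-free bacteria. They can leave cells that report only endotoxin silent, yet rouse human immune cells, probably because bacterial lipoproteins come along too. In each case, the test recognises an effect only if it takes one particular form.

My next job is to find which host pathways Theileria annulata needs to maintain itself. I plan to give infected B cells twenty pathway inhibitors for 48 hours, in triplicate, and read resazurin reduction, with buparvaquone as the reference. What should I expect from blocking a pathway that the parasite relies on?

I too would be accepting only one form of evidence, and anything that showed itself differently would be scored as nothing. Resazurin mainly reports host metabolism, so it is my coral colour or my endotoxin reporter, and a dwindling parasite is the unscored event. The signal might fall, but it might equally stay put, and I would cross off a pathway that matters.

Parasite load can drop about as far as with buparvaquone while host cells go on dividing normally for days. Perhaps the remaining parasite suffices, though that is unproven. A falling signal could also be plain host toxicity. So I'll stain all twenty treatments with DAPI and for H3K18me1, beside vehicle and 50 ng/mL buparvaquone, and count parasite nuclei in at least 50 cells each, in three experiments. Only those counts will get an inhibitor listed as inactive.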